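Vaccine analysts naturally assume that one clean standard serves every formulation. However, the preservative thimerosal follows samples onto the antibody plate and depresses the signal, possibly by harming the reagents, so a standard without it can misrepresent potency.

Veterinary testers similarly expect undiluted DNA to be the most sensitive PCR template. Sheep nasal extracts can be so inhibitory that tenfold dilution uncovers more mycoplasma carriers. Each sample carries interference that clean standards lack.

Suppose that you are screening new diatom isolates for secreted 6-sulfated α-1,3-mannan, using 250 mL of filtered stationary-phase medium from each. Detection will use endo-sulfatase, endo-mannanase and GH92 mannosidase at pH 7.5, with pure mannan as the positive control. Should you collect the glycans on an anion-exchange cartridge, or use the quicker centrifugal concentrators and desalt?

Use the cartridge. Concentrators deliver the other secreted polymers into the digest, just as the preservative and swab material enter their assays. The enzymes can then fail completely, possibly inhibited by other sulfated glycans, while the control works and you discard a producer. Matched standards cannot restore a missing signal, and dilution is unproven here.

1. Load the medium, wash with 1.35 M NaCl and elute with 2.5 M. For each new isolate, locate the mannose-rich fraction by acid hydrolysis.
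2. Desalt and digest, including a heat-inactivated control.
3. Measure reducing sugars. The product is chiefly mannose-6-sulfate, so free-mannose assays need an exo-acting sulfatase first.
4. Spike negatives and buffer equally with mannan. Enter "not detected" only for purified samples with good spike recovery, and "inconclusive" for other negatives.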